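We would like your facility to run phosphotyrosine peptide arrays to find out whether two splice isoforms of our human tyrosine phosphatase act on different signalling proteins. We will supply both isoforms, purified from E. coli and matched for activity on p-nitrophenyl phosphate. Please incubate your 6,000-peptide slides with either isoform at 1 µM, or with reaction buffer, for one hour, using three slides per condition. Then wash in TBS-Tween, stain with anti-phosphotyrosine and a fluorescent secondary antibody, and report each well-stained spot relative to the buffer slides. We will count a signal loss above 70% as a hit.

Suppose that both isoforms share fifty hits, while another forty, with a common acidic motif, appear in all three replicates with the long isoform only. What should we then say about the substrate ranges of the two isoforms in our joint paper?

What my scanner measures is loss of antibody binding, so I have to ask whether those forty spots have really lost their phosphate. Agreement across three slides and a shared motif make random printing or staining faults unlikely, and restricting the analysis to well-stained spots removes unstable ratios. A generally inactive short isoform is also a poor explanation, since the preparations are matched on p-nitrophenyl phosphate and share fifty hits.

The acidic motif suggests that the long isoform recognises something the short one does not, perhaps through a basic patch in its extra sequence. That could bring acidic peptides to the active site. It could equally hold the protein on those spots without hydrolysis. At 1 µM there is plenty of enzyme to occupy binding sites, and TBS-Tween is a mild wash that may leave protein attached to densely printed peptide. Bound enzyme could then hide phosphotyrosine from the antibody. I would expect that artefact to be reproducible, motif-specific and confined to one isoform, just like the result you describe. Neither the buffer slides nor the activity matching would distinguish it from catalysis.

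I also have to consider the long exposure. An hour at this concentration can drive both good and poor substrates to completion, so the fifty shared hits need not mean equal preferences. And short peptides on glass do not establish which folded proteins either isoform meets in a cell.

I would be fairly confident that the isoforms interact differently with acidic phosphopeptides, assuming the short one is not just missing the 70% cutoff. Real dephosphorylation may well be the explanation, but masking is plausible enough that I would not yet put my name to a broader substrate range.

Before we write that claim, I would incubate a handful of the forty peptides with each isoform in solution and measure phosphate release over time, including a shared hit as a positive control. If the long isoform hydrolyses them much faster, we can report a broader peptide substrate range and name the parent proteins as candidates. Until then, we should say only that it selectively reduces phosphotyrosine staining at acidic peptides.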